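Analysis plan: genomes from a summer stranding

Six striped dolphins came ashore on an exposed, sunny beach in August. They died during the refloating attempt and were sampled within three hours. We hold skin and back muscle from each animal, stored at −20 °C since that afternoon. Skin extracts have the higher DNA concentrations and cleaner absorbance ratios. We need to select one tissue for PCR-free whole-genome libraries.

We will use skin. Its high yield can mislead in mummified carcasses, where weathered skin may hold more fragmented DNA than sheltered muscle that is collected and frozen. These dolphins were sampled within three hours of death, so their skin had no time to weather, and there is no reason to accept the lower yield of muscle.

Because tissue rankings vary between laboratories, we will confirm fragment length by routine electrophoresis. Skin extracts that meet the provider's separate requirements for integrity, quantity and purity will go straight to library preparation.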